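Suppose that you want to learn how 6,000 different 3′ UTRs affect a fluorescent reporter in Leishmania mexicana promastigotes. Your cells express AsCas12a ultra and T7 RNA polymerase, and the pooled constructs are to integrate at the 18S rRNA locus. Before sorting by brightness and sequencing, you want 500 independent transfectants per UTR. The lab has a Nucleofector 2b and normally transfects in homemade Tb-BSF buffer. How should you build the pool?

**1. Most people would first repeat their usual Tb-BSF transfection until they had enough cells. Why is that a poor choice here?**

You need 6,000 × 500 = 3 million independent transfectants, and Cas12a cutting alone leaves that a long way off. In these cells, the Lonza Basic Parasite Nucleofector kit protocol yields about 20 times as many transfectants per cell as Tb-BSF, reaching roughly 1%. Three kit cuvettes can therefore do a job that would take around 6 billion cells in Tb-BSF.

**2. What exactly should go into each transfection?**

Linearize the donor pool, for example by cutting a pTB105-based library with PacI. Its 350 nt homology arms are long enough. Direct the cut with crRNA-4, since even an adjacent guide can be hundreds of times worse.

Mix 10 µg of donor and 10 µg of T7-driven crRNA-4 template DNA in 20 µL of ultrapure water. Resuspend 10⁸ cells in 100 µL of kit reagent, add the DNA, and pulse once in the kit's cuvette with program X-001. Keep the reagent, the cuvette and the 120 µL volume together. All three differ from the Tb-BSF procedure, and the source of the advantage is unsettled.

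**3. How do you decide how many cuvettes to run?**

Transfect one cuvette with the real library and immediately plate limiting dilutions for selection. Then calculate:

Efficiency = −ln(fraction of empty wells) ÷ input cells per well

Cuvettes = variants × coverage ÷ (10⁸ × efficiency)

If 45% of wells seeded with 100 cells stayed empty, efficiency would be 0.80 ÷ 100, or 0.8%. You would need 3,000,000 ÷ 800,000 = 3.75 cuvettes. That gives the average coverage, so sequence the selected pool to see how the individual UTRs are represented. With that reading, round up and run four kit cuvettes.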